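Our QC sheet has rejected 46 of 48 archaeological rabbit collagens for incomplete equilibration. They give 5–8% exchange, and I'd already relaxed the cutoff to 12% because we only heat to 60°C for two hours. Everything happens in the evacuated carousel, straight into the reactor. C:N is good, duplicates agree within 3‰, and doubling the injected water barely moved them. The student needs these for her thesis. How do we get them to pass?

I suspect the cutoff is wrong for your method and the rabbits are fine. With online equilibration under vacuum at 60°C for two hours, I'd expect roughly 5–10% exchange, so even 12% would reject good collagen. The familiar 17–25% comes mostly from offline protocols, where re-adsorbed moisture may inflate the figure. Not every lab gets such low fractions, so confirm the range on your own system. Doubling the water shows that supply isn't limiting, though it doesn't prove exchange has finished.

Check the sheet first for the correct water values and formula, including that the correction uses each sample's measured fraction, and find out where its original limit came from. Then, as a one-off check, run three rabbits and two reference collagens with both waters for two hours, six hours and overnight, keeping the drying identical. Include the two that passed if you can, since they are the oddities and may have been damp or contaminated.

If the references also give about 5–10% at two hours, and normalised δ²H stays steady with time, set the limits from replicate reference runs, document the change and accept the data. An independent collagen control should also return its accepted value.

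If normalised values drift, rerun using a time on the plateau. If the references exchange much more than the rabbits, try freeze-drying a few rabbits again from dilute solution, since dense flakes admit vapour slowly.

Should time run out, she can still compare identically treated samples, stating the method and avoiding absolute comparisons with other labs.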